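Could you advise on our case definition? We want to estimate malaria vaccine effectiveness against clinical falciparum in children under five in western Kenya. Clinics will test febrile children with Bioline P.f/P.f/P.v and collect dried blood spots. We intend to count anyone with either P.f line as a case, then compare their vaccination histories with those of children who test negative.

That definition could count other species as vaccine failures and understate protection. Some malariae and ovale infections trigger only this kit's falciparum pLDH line (T2), as falciparum itself sometimes does.

Experience varies from lab to lab, so run your lots against PCR-confirmed malariae and ovale blood, with falciparum and uninfected controls.

Give T2-only children immediate treatment that covers falciparum, and log them for now as having malaria of undetermined species. Send all their blood spots for four-species PCR, and admit them as cases only when it finds falciparum.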